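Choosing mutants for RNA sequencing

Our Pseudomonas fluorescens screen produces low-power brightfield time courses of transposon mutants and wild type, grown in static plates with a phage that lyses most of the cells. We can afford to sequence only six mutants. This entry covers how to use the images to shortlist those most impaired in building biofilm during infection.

Calibrate the image analysis on a phage-treated matrix-null strain, and exclude what it forms before ranking anything. Lysis can drive matrix-poor cells into large aggregates that score as biofilm, so simple thresholding could drop your best candidates from the shortlist.

1. Run the null alongside the candidates, with and without phage, throughout. Delete synthesis genes for each redundant matrix, because regulatory mutants may still make some.
2. Segment all wells identically and compare infected null objects with wild-type colonies over time. The filter rests on one species and phage, so confirm that aggregates occur here.
3. Set one maximum object area that rejects them and spares mature colonies. Speck removal would leave them in. If sizes overlap or films are confluent, label matrix instead.
4. Rank by summed inverted intensity in retained objects. Log aggregates separately, since they are also a phenotype.
5. Check reserved wells to catch overfitting. The infected null should approach zero, merged and small colonies should remain, and nearby cutoffs should preserve the shortlist.
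6. Stain matrix before sequencing, because filtering alone cannot establish a defect.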